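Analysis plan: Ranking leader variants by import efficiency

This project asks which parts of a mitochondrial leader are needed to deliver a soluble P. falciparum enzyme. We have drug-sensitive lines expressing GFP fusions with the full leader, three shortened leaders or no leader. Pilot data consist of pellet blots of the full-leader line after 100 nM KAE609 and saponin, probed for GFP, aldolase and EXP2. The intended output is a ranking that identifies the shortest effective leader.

A ranking made under the pilot conditions could credit defective leaders with successful import. Unimported enzyme may remain in the cytosol at 100 nM even after all the aldolase has escaped, inflating the scores of the poorest leaders. Correcting for residual aldolase would not repair this, because the two proteins need not leak alike.

**Primary condition.** Rankings will use 1 µM KAE609, which can clear a reluctant cytosolic enzyme while preserving mitochondrial signal. Every line will also receive vehicle and 100 nM.

**Material.** Cultures will be synchronized trophozoites at 30–34 h in normal-sodium medium. The saponin lot must first show aldolase release that depends on the drug.

**Processing.** About ten million infected cells per aliquot will be treated for 2 h and brought to 0.05% saponin with no washout. After two PBS washes, pellets will be solubilized in 2% SDS. Equal parasite equivalents will be probed for GFP, aldolase, EXP2 and a soluble matrix marker.

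**Score.** Each line's retention will equal its treated GFP/EXP2 ratio divided by its own vehicle ratio.

**Acceptance.** Aldolase and the leaderless fusion must both disappear, while EXP2 and the matrix marker must remain. Residual aldolase will prompt a review of staging and saponin ahead of any dose increase. The leaderless control matters because 1 µM is only a starting point, drawn from isoforms of one enzyme. Where retention falls between doses, further doses will be used to seek a plateau before percentages are assigned.

**Location.** Retention could also reflect membrane association or another organelle. Unfixed, extracted parasites will therefore be imaged on poly-lysine within about 15 minutes, together with a mitochondrial marker.

**Decision.** We will select the shortest leader whose retention is comparable to that of the full leader and whose remaining fluorescence is mitochondrial.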